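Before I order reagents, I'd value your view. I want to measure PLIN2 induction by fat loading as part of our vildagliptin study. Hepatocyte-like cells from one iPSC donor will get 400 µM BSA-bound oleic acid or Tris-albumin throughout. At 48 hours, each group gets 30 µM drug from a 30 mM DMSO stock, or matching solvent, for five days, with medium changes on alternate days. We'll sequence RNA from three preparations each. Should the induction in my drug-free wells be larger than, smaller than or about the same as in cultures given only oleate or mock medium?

The extra ingredient in your drug-free wells is DMSO, so I would start with its dose. Diluting 30 mM stock to 30 µM gives 0.1%, or about 14 mM. DMSO can alter hepatocyte differentiation, lipid handling and transcription, and an effect specific to fat-loaded cells would not cancel against the mock wells. However, the concentrations used deliberately to change hepatocyte phenotype are typically 1–2%, ten to twenty times yours. It also arrives after 48 hours of loading, with 400 µM oleate still present. To change your answer, it would have to substantially alter a strong, continuing fatty-acid stimulus. Small transcriptome shifts are plausible, but a large change in PLIN2 induction is unlikely.

Albumin also does more than carry the oleate. It sets the free fatty-acid concentration, and ordinary BSA brings lipids that could raise PLIN2 in the mock wells. Use fatty-acid-free BSA, with albumin and Tris matched between groups. This affects the absolute induction, but applies equally with and without solvent, and 0.1% DMSO should displace very little oleate from albumin.

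Medium changes replenish oleate and hormones, so PLIN2 mRNA may vary with time since feeding. That could mislead you if you compared day-seven vehicle wells with solvent-free cultures harvested at 48 hours or fed differently. With the same schedule and harvest time, it should contribute little to the comparison.

I would expect about the same PLIN2 induction in your drug-free wells as in cultures given only oleate or mock medium for the same seven days. Order the reagents as planned, keep DMSO at 0.1% in all four groups, and harvest at a fixed interval after the last feed. Oleate plus vehicle against mock plus vehicle will measure fat-loading induction, and the drug-by-oleate interaction will show whether vildagliptin changes it in this donor's cells.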